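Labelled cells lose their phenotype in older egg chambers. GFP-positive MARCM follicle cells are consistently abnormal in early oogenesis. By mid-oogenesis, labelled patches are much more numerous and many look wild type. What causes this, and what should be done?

My best bet is that many of the older GFP patches aren't homozygous mutant. Follicle cells stop dividing at stage 6, so a sharp rise in patch number around or after then suggests labelling without recombination.

1. Gal80 repression may be failing. With actin-Gal4, GFP can appear in non-mutant follicle cells from stage 6, probably because the driver outruns Gal80, making a strong phenotype look partial. This isn't established for every stock or driver, so look for GFP by stage in unshocked siblings and, more decisively, in females lacking hsFLP. Meanwhile, score only before stage 6. If it appears without FLP, try a weaker driver or another Gal80 insertion on that arm. Avoid keeping flies at 29 degrees, where Gal4 is more active.

2. You may be comparing clones of different origins. A few days after heat shock, older chambers carry many small transient clones, which can retain wild-type protein, while clones from the germarium may have diluted it further. Dissect 10 to 14 days after induction, when transient clones have passed through and the remainder derive from stem cells.

3. Leaky hsFLP may be adding recent clones with residual protein. This gives patches in unshocked siblings but none without FLP. Raise flies at 18 degrees before induction, or change the hsFLP insertion.

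4. The gene may only be needed early, or severely affected cells may die and leave milder survivors. Neither alone explains the extra patches. Compare clone size and frequency by stage with wild-type FRT clones, and stain for cleaved Dcp-1.

For the next attempt, run shocked, unshocked and no-FLP females alongside wild-type FRT controls, and dissect at about 4, 7 and 12 days. Keep them on fresh yeast with males so that chambers turn over steadily, and use identical imaging settings. If you have an antibody to the protein, staining the normal-looking patches is the quickest check of whether they still contain it.

For later stages, make negatively marked clones against ubi-GFP FRT, which avoids Gal80 and gives twin spots as evidence of recombination. Lost GFP or staining alone doesn't confirm genotype, because dissection damage can remove both from healthy-looking cells. Separate ovarioles gently with needles and pipette only after fixation, using 1000 µl tips. Suspect patches with residual GFP, condensed DNA or dimmed adjacent nurse cells. Only conclude that cells recover once verified mutant clones look normal.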